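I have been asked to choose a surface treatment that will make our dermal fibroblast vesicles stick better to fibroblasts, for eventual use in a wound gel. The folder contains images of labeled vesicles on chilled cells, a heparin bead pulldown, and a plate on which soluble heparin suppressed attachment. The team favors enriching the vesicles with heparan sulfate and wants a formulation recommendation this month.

Before recommending more heparan sulfate (HS), I need to know which way it acts. Heparin is more sulfated and binds more partners, so neither heparin result tells me. With fibroblasts, stripping HS from either surface can raise attachment about 2- to 2.5-fold. We might be adding a barrier.

I'll digest cells with heparinases I and III (1.2 and 0.6 milliunits/mL, one hour, 37°C). Separately, vesicles get half those doses overnight at room temperature. Both arms need mocks and proof of HS loss. After size exclusion, I'll check vesicle size and brightness, match counts, and bind for an hour at 4°C.

The camera matters most, because settings chosen on controls could clip the very improvement we want. I'll set gain on a digested pilot and confirm linearity from 0.1 to 5 times control. From fluorescence per nucleus, I'll calculate exp(mean(ln(treated/mock))) over independent pairs.

The evidence is narrow and labs disagree, so our own material must decide. If binding rises, I'll propose HS removal instead, then test uptake separately.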